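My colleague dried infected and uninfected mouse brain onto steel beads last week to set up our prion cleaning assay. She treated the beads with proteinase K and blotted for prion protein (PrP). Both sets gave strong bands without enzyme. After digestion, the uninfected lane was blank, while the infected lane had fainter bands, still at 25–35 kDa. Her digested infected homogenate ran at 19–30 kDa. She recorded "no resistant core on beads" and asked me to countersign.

I would change the entry to "resistant PrP detected." She expected the homogenate's downshift, but PrP dried and digested on steel can persist as weaker bands at unchanged positions. The deciding comparison is between the matched bead sets. Strong uninfected signal vanished, so the enzyme worked and steel alone did not protect normal PrP. The surviving infected signal therefore counts, and it should count after cleaning too. Since support for this pattern is limited, she should confirm it with a fresh coating and keep matched uninfected beads in every run.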